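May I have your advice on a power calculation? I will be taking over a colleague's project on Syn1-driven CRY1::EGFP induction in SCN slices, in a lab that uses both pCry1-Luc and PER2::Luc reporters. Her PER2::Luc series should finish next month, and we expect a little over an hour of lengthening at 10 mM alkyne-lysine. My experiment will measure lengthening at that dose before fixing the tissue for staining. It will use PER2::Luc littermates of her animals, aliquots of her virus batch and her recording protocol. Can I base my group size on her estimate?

An estimate like hers comes from recording each slice before and during induction, then comparing the period changes with those under vehicle. It therefore describes a particular mouse line given a particular virus preparation and dose, and you will be matching all three.

Borrowing goes wrong when the line changes. For example, pCry1-Luc slices lengthen by about two hours at 10 mM, so using their figure would leave a PER2::Luc experiment underpowered. With littermates and shared aliquots, you have the same reporter, background and virus as she does. Her number applies to you whichever of those accounts for the difference between lines.

Do the standard calculation. For two equal groups, 80% power and a two-sided 5% test, the number per group is roughly 16 times the variance of the period changes divided by the square of the expected difference. Use a t-based calculator if that comes out small, and take a difference toward the lower end of her confidence interval. Add your normal allowance for failed cultures and go straight to the main experiment.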